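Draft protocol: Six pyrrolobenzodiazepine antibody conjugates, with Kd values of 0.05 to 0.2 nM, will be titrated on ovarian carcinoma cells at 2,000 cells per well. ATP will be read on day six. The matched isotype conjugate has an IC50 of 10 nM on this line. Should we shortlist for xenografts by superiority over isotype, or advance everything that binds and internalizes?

Comments: The benchmark kills cells too, and an active benchmark can conceal any benefit that develops only at higher doses. This is probably why moderate-affinity conjugates can look nonspecific in culture yet excel in tumors. However, the candidate's target must still be mostly empty when background killing begins. Your weakest binder should reach 10/(10 + 0.2), or 98%, occupancy at the isotype's IC50. All six get a fair test, so the usual shortlist is reasonable.

1. Titrate the candidates and isotype together, from 1 pM to 100 nM.
2. Fit the curves and compare IC50 values.
3. Advance the candidates that clearly beat the isotype.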